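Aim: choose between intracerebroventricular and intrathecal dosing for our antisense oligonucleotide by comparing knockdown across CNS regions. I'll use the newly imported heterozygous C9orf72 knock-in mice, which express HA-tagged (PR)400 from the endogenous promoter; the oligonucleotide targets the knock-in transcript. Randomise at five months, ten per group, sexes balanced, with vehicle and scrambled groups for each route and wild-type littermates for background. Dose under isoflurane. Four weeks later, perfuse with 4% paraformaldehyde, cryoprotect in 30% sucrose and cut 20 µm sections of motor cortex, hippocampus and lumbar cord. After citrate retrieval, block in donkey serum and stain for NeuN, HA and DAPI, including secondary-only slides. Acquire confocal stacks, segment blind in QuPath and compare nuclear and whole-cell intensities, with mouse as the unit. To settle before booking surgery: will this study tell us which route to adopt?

To rank the routes, we need HA fluorescence to fall when the transcript falls, with enough signal above background to distinguish degrees of knockdown. Let's trace what could break that link.

Isoflurane is shared across groups and precedes collection by four weeks, so it is an unlikely confounder. Injection injury and general oligonucleotide effects differ by route, but each route has vehicle and scrambled groups. Sucrose treatment can shrink tissue, though comparisons within each region should absorb that. Secondary-only slides reveal autofluorescence and binding to endogenous mouse immunoglobulin, while wild-type littermates reveal nonspecific HA staining.

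Fixation is less easily dismissed. Poly-PR is extremely rich in arginine and associates tightly with nucleic acids and nuclear proteins. Paraformaldehyde can crosslink those complexes and bury the tag. Citrate retrieval may expose it, but need not do so equally in every compartment. We are also relying on an endogenous promoter, so there may be little antigen to begin with. Nothing stated shows that this newly imported line gives measurable HA staining under our conditions. The background controls would expose a failure, but only after every animal had been dosed and fixed.

Then there is timing. The oligonucleotide acts on RNA, whereas we are measuring protein accumulated over five months. If that pool clears slowly, both routes could look ineffective despite good knockdown. Comparing nuclear and whole-cell intensities helps with redistribution, but cannot separate slow clearance from poor delivery.

The comparison is well controlled, but I see a substantial risk of an uninformative readout, although I cannot say that it will fail. Before booking surgery, we should run the exact staining protocol on a few untreated, age-matched knock-in and wild-type mice, requiring enough separation in all three regions to detect a partial reduction. We should also perfuse the study animals with saline and freeze part of each region for knock-in-specific RT-qPCR, immersion-fixing the remainder and piloting that same fixation. Transcript knockdown can then decide the route even if HA disappoints.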